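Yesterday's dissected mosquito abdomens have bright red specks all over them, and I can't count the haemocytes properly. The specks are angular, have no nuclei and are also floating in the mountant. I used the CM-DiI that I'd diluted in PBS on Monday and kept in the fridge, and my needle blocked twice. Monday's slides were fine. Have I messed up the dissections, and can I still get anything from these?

Your dissections are probably fine. The specks are almost certainly precipitated CM-DiI, which comes out of solution quickly in PBS. That would explain the angular shapes, the free particles and the blocked needle, and why the same mix worked on Monday.

You may still get counts. Assuming you included Hoechst, take short z-stacks and accept only objects with a nucleus enclosed by a red outline or cell-shaped patch of label. Avoid automatic red thresholding, and set the exposure for the cells even if the crystals saturate. If the mountant hasn't set, image first, then try rinsing one abdomen gently in PBS and remounting it. This may remove loose specks, though trapped ones will stay. Avoid solvents and detergent, which can strip the cell label too.

The catch is that less dye was left in solution and the blockages may have reduced the dose, so some haemocytes could be unlabelled. Compare a few clear areas with Monday's slides at identical settings. If the cells are similarly bright, keep the counts but flag the batch. If they are faint or hidden, use these slides for rough distribution only and repeat the counts.

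Next time, discard the old mix, since filtering it would just remove much of the dye. Bring the stock to room temperature, check that it is clear, and dilute it immediately before injecting, typically to 75 µM in PBS with Hoechst. Make only enough for a few mosquitoes at a time and use a new needle. Allow about 20 minutes for labelling in the live mosquito before fixing.

Before using any animals, put a drop each of the old and fresh mixes under the red channel. Specks in only the old one confirm the diagnosis. If both have them, check the PBS alone and try a new dye aliquot, keeping the stock tightly capped and dark.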